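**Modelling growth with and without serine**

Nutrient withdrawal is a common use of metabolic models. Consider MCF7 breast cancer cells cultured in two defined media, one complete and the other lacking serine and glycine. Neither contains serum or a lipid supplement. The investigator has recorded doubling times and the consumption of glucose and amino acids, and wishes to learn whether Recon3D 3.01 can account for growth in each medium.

In Recon3D 3.01, biomass phospholipids carry generic acyl groups that the network cannot make from any ingredient of these media. They are named Rtotal, Rtotal2 and Rtotal3. Under default bounds they enter through a triglyceride sink, along with unearned carbon and energy. With sinks closed, both media give zero growth, which reveals nothing about serine.

The remedy is to supply the missing conversion. Keep sinks and demands closed, restrict uptake to oxygen and the medium, and leave secretion unchanged. Introduce the cytosolic pool stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA. Join Rtotal-CoA to Rtotal2-CoA and to Rtotal3-CoA by reversible one-to-one reactions. The equal mixture is provisional and may be replaced by a measured composition that conserves CoA.

Temporary demands should then show that each donor and the phospholipids are producible. Check which octadecadienoyl isomer is used, since linoleate cannot be made by human cells. The model should grow in complete medium, yet generate no ATP or carbon without uptake. The two media can then be compared, although the predicted lipid fluxes remain unvalidated.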